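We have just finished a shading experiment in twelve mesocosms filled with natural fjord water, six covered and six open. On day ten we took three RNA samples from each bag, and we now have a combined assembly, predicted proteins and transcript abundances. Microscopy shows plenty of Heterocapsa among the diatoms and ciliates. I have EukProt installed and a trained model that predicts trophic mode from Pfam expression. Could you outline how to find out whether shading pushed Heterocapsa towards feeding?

The essential test is whether the treatment contrast survives a change of reference database. Your Heterocapsa bin will capture only transcripts resembling its reference, and anything missed will look unexpressed. Using EukProt for all bags does not cancel this, because the missing genes may be the ones that respond to shade. Neither replication nor bootstrapping recovers them.

1. Set up PhyloDB alongside EukProt. Check both for your species and add transcriptomes for missing fjord taxa. Record shared sources, since these weaken the value of agreement.
2. Search your proteins against each database separately, with the same settings. Start with best hits above 90% identity, although that cutoff has not been validated.
3. Make a Pfam expression profile for each species, sample and database. Retain the model's selected features, enter zeros for missing ones, and use the scaler fitted to its training data. Classify only profiles that meet its completeness rule, for example more than 800 expressed Pfams.
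4. Take the majority call for each bag within each database, leaving ties undecided.
5. Display the two sets of calls side by side, grouped by treatment. Give disagreement and insufficient data different symbols. If only one database shows a shading effect, treat it as unresolved and compare the bins' contigs and detected features.
6. Add up transcripts per million by KEGG pathway within each bin. Compare photosynthesis and carbon fixation with digestion, fatty acid degradation and autophagy across treatments. Shaded cells may simply be consuming reserves, so catabolism only hints at feeding.
7. Check agreed calls against these totals and the species' known biology. A heterotrophic label alongside active photosynthesis genes leaves mixotrophy possible.

Report a predicted response only if it holds with both databases and fits the pathways, then confirm it with ingestion assays. Evidence for database reversals is narrow, and does not establish which database is better or whether pooling helps. Your paired analysis will show whether this choice affects your calls.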